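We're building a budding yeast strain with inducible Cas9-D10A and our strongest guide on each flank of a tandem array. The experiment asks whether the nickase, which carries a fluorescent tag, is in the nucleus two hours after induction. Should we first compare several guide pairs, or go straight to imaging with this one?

Choosing the maximum on both sides resembles cases where extra drive lowers output. A large excess of lysine hydrochloride, for instance, slows colour formation when quenching glutaraldehyde, probably through added salt. In arrays, two strong nicks can add fewer repeats than a strong nick with a weaker partner, possibly because simultaneous breaks impair repair.

That may well happen in your strain, but it misleads you only if your answer depends on copies gained. You are asking where a protein is. The enzyme must enter the nucleus before it can nick anything, and poor expansion afterwards doesn't change whether it arrived.

Go straight to imaging with this pair. Include a nuclear marker and uninduced cells, keep exposures identical, and score the fraction of cells with nuclear signal at two hours. Comparing guides would add nothing to that answer.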